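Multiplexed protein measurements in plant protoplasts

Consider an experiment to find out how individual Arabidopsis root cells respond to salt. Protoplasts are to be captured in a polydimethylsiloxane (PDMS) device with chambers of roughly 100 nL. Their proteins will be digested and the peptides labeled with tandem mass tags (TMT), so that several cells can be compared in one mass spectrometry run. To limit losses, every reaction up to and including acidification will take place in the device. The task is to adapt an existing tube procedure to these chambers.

Scaling down the volumes is not enough. A tube procedure normally disposes of excess TMT with hydroxylamine before the sample is acidified. Within PDMS, hydroxylamine and formic acid together generate bubbles and turn the channels dark. A bubble can dislodge the digest of a cell or obstruct its route to the outlet.

The device procedure therefore uses Tris as its quencher. Tris carries a primary amine that reacts with surplus tag, and substituting it prevents the bubbles and darkening while labeling remains efficient.

Work in chambers coated with the detergent dodecyl maltoside. React the peptides with TMT for one hour in 100 mM triethylammonium bicarbonate (TEAB) containing 10% acetonitrile. Next, introduce 20 nL of 200 mM Tris and leave the device for a further hour. This concentration refers to the solution introduced, which becomes diluted in the chamber. Finally, add 10% formic acid until its concentration is 5%, and incubate for 55 minutes at 40 °C.

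The quench is deliberately longer than the one customary with hydroxylamine. Mixing in small chambers can be slow, and the point at which quenching is complete has not been established, so the schedule should allow all sixty minutes.

Students often propose changing the buffer, since bicarbonate gives off carbon dioxide in acid. Yet chambers quenched with Tris stay free of the problem although they contain both TEAB and formic acid. The buffer can stay.

These effects are known qualitatively from a single chip design, and their severity in a protoplast device of another geometry or PDMS formulation is uncertain. Such a device should not be presumed exempt. For the root cell experiment, omit hydroxylamine and place an hour with Tris between labeling and acidification.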